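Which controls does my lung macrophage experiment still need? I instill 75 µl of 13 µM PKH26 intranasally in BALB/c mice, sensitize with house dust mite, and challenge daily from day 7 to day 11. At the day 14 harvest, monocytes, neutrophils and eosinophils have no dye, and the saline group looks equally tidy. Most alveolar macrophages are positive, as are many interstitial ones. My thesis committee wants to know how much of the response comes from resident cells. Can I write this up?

Harvest labeled, mite-exposed mice during the challenge week and look at their dendritic cells. These can pick up PKH26 temporarily while monocytes and granulocytes remain negative. Your saline group lacks the inflammation, and your endpoint may come after the signal has gone. Any labeled dendritic cells counted as macrophages will exaggerate the resident share.

1. Collect lungs on day 8 and, if you can, day 11 or 12. That covers the macrophage surge in the first day after challenge and its decline. Use three or four labeled mice per group, both mite and saline, plus a mite-exposed mouse without dye to place the positive threshold.

2. Keep one panel for all harvests, covering dendritic cells, monocytes, eosinophils, neutrophils and both macrophage compartments. CD11c, CD11b and MHCII overlap between dendritic cells and interstitial macrophages. Separate them with CD64 and MerTK, or by the low CD68 of dendritic cells, before displaying PKH26.

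3. Give the labeled count and labeled fraction (positive cells / all cells in the gate) for each population. Dendritic cell numbers can drop as challenges start, so a percentage alone can mislead.

4. Add an early harvest to establish starting efficiency in each macrophage compartment. Your interstitial labeling is plausible, and roughly a fifth of either compartment may start unlabeled. Include Siglec-F, because some apparent interstitial signal could be stray alveolar cells.

5. Compare later fractions with those baselines. More cells at a steady fraction suggests local proliferation, which Ki67 can support. A declining fraction suggests recruitment or dye dilution.

You pass if the non-macrophage populations stay close to controls during challenge. Otherwise, show that your result holds with tighter dendritic cell exclusion, and don't claim residency from dye alone.

The evidence for this is narrow. Engulfment of labeled cells is only the suspected route, and the best sampling day is uncertain, so treat a single negative day as inconclusive.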